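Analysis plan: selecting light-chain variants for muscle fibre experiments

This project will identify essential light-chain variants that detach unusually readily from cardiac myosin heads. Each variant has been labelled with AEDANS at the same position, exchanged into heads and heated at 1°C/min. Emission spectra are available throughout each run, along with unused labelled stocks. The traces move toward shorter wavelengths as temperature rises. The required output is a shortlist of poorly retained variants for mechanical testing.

We will establish what detachment looks like before scoring retention. Searching for a red shift could miss every release event, because free light chain can emit bluer than bound light chain. That direction is sparsely documented, so each variant will be measured unheated, free and bound, using I450/I535 with 365 nm excitation.

Where the heating step moves toward the free value and the chain heated alone shows no step, we will assign probable release and shortlist the lowest midpoints. Variants whose free and bound spectra match will need a physical release assay.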